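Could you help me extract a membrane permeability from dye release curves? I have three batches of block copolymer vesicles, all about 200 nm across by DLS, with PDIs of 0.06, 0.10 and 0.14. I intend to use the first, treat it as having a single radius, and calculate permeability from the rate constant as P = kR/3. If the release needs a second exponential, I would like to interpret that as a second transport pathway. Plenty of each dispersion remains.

Measure the radius distribution before interpreting the kinetics. Since k = 3P/R, a range of radii produces a range of rates, which can mimic a second pathway. A PDI of 0.06 does not exclude that. DLS underweights small particles and reacts strongly to aggregates, so even your 0.14 batch might be the tightest.

1. Inspect all three by TEM. Set aside any containing spherical micelles, which could carry dye while scattering very little.

2. Obtain small-angle X-ray scattering curves at about 1% w/w, extending below q ≈ π/R, with R measured to the membrane's middle.

3. Fit vesicles with independent Gaussian distributions of radius and thickness, including instrumental smearing. Hold the stabilizer's radius of gyration at √(contour length × Kuhn length/6).

4. Choose the batch with the lowest relative standard deviation in radius, σR/R. Do not substitute √PDI, which has no fixed conversion to it.

5. Fit the retained dye fraction as the average of exp(−3Pt/R) over that distribution, weighted by enclosed volume.

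Consider another pathway only if systematic deviations remain.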